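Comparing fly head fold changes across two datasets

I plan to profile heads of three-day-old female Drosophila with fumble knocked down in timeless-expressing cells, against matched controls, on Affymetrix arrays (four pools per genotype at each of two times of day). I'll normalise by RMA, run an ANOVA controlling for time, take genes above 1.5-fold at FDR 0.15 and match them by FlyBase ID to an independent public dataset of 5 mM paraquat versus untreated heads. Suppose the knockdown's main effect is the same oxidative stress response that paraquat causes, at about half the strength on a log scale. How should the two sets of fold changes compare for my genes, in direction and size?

If the knockdown produces the same response at half strength, each responding gene's log fold change should be about half its paraquat value, with the same sign.

Could the lenient cutoff create that agreement by itself? An FDR of 0.15 allows roughly 15% of the list to be false positives, but selection uses only your data. Those genes have no reason to move the same way in an independent experiment, so they would dilute the agreement. Selecting above 1.5-fold also inflates your estimates somewhat, especially near the cutoff, which narrows the apparent gap without changing the overall pattern.

Expect most of your genes to move in the same direction in both datasets, with a clear positive correlation and larger changes under paraquat. Plotting paraquat against knockdown log fold changes should give a slope of roughly two, probably a little less. A gene up 1.5-fold in your flies should be up roughly 2.25-fold with paraquat, one up twofold should be up roughly fourfold, and one halved should fall to about a quarter.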